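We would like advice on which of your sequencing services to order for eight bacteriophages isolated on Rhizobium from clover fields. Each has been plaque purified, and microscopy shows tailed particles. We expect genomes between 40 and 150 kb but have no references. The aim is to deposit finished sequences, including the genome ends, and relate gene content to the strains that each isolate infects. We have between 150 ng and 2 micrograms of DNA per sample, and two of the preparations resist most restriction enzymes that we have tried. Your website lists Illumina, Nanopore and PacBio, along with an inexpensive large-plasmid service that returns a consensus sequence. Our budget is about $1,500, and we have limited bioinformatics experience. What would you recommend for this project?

I would order Illumina sequencing with assembly for all eight, and reserve about a third of the budget for finishing ends and rescuing difficult samples. Phages of this size usually assemble into one contig from short reads. Confirm in the quote that this fits your $1,500.

- Request paired 150 base reads and a ligation library made from mechanically sheared DNA, PCR-free where input allows. Tagmentation loses the genome ends and prevents reliable end analysis.
- About 100 Mb per sample is ample. Assemble a subset at 50 to 100-fold coverage, since excessive depth can fragment assemblies.
- Ask for every viral contig, plus a de novo assembly of any reads from the full set that do not map to the main genome. A plaque-purified stock can occasionally hold two phages that look alike, and its host range could belong to either. If two genomes appear, screen fresh plaques with primers specific to each, and attribute host range to the stock until they are separated.
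- Ask for read mapping and PhageTerm analysis, then confirm defined ends by Sanger reads directly from phage DNA. A circular assembly usually reflects terminal repeats or circular permutation, and permuted genomes have no fixed ends to find.

Flag the two restriction-resistant samples. They may simply lack sites or contain inhibitors, but modified bases are a real possibility and can disrupt both library preparation and Nanopore basecalling. Mix some with lambda DNA and digest it: if only lambda cuts, inhibitors are not the explanation. If their libraries fail, try whole-genome amplification or a modification-tolerant polymerase, accepting that ends may need separate work.

Native Nanopore sequencing is the best follow-up for long terminal repeats or unresolved assemblies, polished with your Illumina reads. PacBio is probably unnecessary at this budget. The plasmid service can give a cheap draft if it accepts linear DNA of this size and supplies raw reads, but its consensus may misrepresent the ends or omit a second genome.

Measure DNA by Qubit, retain some of each sample, and prepare more of the scarcest now, treating lysates with DNase and RNase before extraction. Pharokka, available through Galaxy, makes annotation manageable for GenBank submission, and you should deposit the raw reads too. For host range, compare tail fibers and other receptor-binding proteins against efficiency of plating, treating associations among only eight phages as leads to test.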